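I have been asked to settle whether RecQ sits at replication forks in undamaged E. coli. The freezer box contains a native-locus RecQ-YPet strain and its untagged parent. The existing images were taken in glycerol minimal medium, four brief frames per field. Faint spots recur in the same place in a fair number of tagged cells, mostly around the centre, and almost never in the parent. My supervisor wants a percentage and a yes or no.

I should first make a YPet-only strain and judge RecQ against that. The parent accounts only for autofluorescence and noise. Unattached fluorophore can yield apparently anchored spots in about 30% of cells where untagged cells give less than 1%. The cause is unclear and other groups' findings are mixed, so I must establish my own figure.

First, I will delete the recQ coding sequence from the fusion, retain its transcription and translation signals, and compare brightness and growth. Any further promoter gets its own control, since backgrounds cannot be borrowed.

Second, I will calibrate with tagged DnaX and HolD, at three or four copies, and single-copy HolA. Whichever rise above background will define my limit.

Third, I will wash stationary-phase cells, keep them in salts, and confirm that they are not growing. The positive controls should drop to background. I will avoid temperature-sensitive mutants, because 42°C can suppress foci even with normal replication.

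Fourth, I will score stable and transient spots separately across independent experiments, defining stable as within one pixel in three of four frames. With f for RecQ-YPet and b for YPet alone, (f − b)/(1 − b) roughly gives the fraction with detectable specific foci, provided the two kinds arise independently. A gap of a few points will not persuade me. Neither will central positions, since chance alone puts a share equal to window length divided by nucleoid length inside my windows.

Fifth, I will answer yes only if growing RecQ-YPet cells exceed both YPet alone and the non-replicating cells. An excess that remains without replication might be nonspecific DNA binding or slow diffusion, leaving the fork question open.

If there is no excess, I will report no binding detected at my calibrated limit, perhaps three copies per fork. Fewer molecules, short visits or occupancy of a minority of forks would remain possible, and I will not offer the raw percentage as a lower bound.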